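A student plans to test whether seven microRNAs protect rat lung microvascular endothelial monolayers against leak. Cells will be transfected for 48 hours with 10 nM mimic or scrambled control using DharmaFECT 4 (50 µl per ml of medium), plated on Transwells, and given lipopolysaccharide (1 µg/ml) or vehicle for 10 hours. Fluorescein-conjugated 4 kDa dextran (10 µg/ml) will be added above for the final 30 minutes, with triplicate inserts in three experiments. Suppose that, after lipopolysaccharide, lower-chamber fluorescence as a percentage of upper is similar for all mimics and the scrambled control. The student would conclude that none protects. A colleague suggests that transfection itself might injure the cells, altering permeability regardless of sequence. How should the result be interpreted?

My first thought is that the scrambled control receives the same transfection, so modest injury would be shared and protection could still show. That only holds if the cells can still form a barrier, which makes me check the dose. The 10 nM RNA is ordinary, but 50 µl of DharmaFECT per ml is 5% by volume, against a usual range of roughly 1 to 5 µl per ml. Cationic lipid disrupts membranes as well as delivering RNA, and with so little RNA most of it will be uncomplexed. At ten or more times the usual dose for 48 hours, I would expect extensive endothelial death and poor attachment of the survivors.

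Replating removes dead cells and much of the lipid, but it is unlikely to restore a tight monolayer without enough healthy cells and time to recover. Even small bare patches pass 4 kDa dextran readily, and a microRNA that tightens junctions cannot seal an area with no cells. All groups would then leak similarly, whatever their sequence.

I also wonder whether leftover cationic lipid could bind the negatively charged lipopolysaccharide and alter the challenge, but after replating that should be secondary. As for the tracer, 10 µg/ml for 30 minutes should be harmless, and fluorescein's pH sensitivity matters little with the same buffered medium on both sides of the filter.

I think the colleague is right, and the likeliest reading is that transfection damaged the barrier too much for protection to be detected. The result does not show that the seven microRNAs are inactive. I would look first at the scrambled vehicle inserts, expecting them to be leaky already, with little further rise after lipopolysaccharide. The student should check whether 50 µl is a transcription error, titrate the reagent down while confirming delivery and viability, and repeat with untransfected and cell-free inserts. A negative result becomes meaningful once transfected monolayers are tight at baseline and clearly leak after lipopolysaccharide.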